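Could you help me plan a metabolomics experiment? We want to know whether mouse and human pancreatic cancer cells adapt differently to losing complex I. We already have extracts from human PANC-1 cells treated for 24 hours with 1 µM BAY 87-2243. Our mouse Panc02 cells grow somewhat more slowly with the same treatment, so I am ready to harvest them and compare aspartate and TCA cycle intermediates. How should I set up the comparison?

Establish full blockade in each line before harvesting. Mouse cells can need roughly twenty times more BAY 87-2243, and partial inhibition can slow growth. Your apparent difference in adaptation could simply reflect working complex I in one line.

1. Titrate oxygen consumption in both lines, reaching at least 20 µM in Panc02. Record basal respiration, then add inhibitor, oligomycin, separately optimized FCCP, and rotenone with antimycin A.
2. Subtract the rotenone/antimycin rate from each FCCP rate and divide treated by vehicle. Take each line's lowest dose that brings this ratio near zero.
3. Test that dose for 72 hours on parental cells and matched NDUFS3 knockouts, supplying pyruvate and uridine. Slower knockout growth relative to vehicle reveals off-target activity that could distort your metabolite profiles.
4. Confirm in permeabilized cells that ATP synthesis fails on pyruvate and malate but persists on succinate.

The evidence for a species gap comes from few lines, so let your curves decide. Then compare treated-to-vehicle metabolite changes at the validated doses, remaking the human extracts if their dose changes.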